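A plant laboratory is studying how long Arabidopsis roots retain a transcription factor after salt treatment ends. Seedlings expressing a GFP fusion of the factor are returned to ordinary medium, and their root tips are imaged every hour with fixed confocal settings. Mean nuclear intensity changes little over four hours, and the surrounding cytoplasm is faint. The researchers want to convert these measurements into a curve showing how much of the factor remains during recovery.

Start with what emits the light. Let P be intact nuclear fusion and G be fluorescent nuclear fragments. With mature GFP, background-corrected brightness is F = c(P + G), where c is a constant.

Because GFP resists proteolysis, destroying the factor can move a molecule from P to G without changing F. Brightness falls only when GFP is itself destroyed, diluted or leaves. Free GFP crosses nuclear pores in many organisms, but any that lingers still counts. Retention in these roots is unknown, so image a line expressing GFP alone for comparison.

One measurement cannot determine two unknowns. P and G differ in size, however, so an anti-GFP Western blot separates them. Freeze roots at every imaging time, extract cold with protease inhibitors, load equally, and retain everything down to 27 kDa. From unsaturated bands, calculate:

f = full-length signal / sum of all GFP-specific bands.

Brightness overstates intact factor by roughly 1/f, provided f comes from nuclear fractions. If f stays near one, use the imaging curve. If it drops, plot the loading-normalized full-length band instead.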